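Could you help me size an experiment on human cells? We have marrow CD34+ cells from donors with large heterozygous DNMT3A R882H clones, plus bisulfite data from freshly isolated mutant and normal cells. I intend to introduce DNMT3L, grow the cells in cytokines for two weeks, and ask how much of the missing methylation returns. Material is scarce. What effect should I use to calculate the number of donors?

Methylation at harvest reflects the starting level, the work of the cells' own enzymes during culture, and your construct. In mouse progenitors with the equivalent mutation, residual DNMT3A activity appears to refill part of the deficit with empty vector alone, probably because cytokine culture keeps the enzyme abundant. That evidence is limited, so measure the drift in your human cells before committing donors.

Fix the hypomethylated regions from your fresh data, with mutant mean M and normal mean W. Carry an empty-vector pilot through both weeks and call its mean C. The share recovered through culture is f = (C − M)/(W − M). Check the mutant allele fraction too, since outgrowth of normal cells would also raise methylation.

Size the study for an effect no larger than W − C. If culture closes half the gap, you need about four times the donors that the fresh gap suggests, assuming equal variance. Give each donor a time-matched empty-vector culture, and use that measured C to report rescue as (treated − C)/(W − C).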